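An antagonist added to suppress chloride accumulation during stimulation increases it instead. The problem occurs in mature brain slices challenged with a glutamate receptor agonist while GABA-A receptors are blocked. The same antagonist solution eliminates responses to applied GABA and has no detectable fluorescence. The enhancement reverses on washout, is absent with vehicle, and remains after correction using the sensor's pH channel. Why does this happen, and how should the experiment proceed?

The likeliest cause is disinhibition. Blocking GABA-A receptors closes one chloride route but removes a shunt, letting the agonist drive more firing and depolarization. That increases the driving force through the remaining routes, since each 10 mV of depolarization raises the passive equilibrium level of chloride by about half. Chloride then follows sodium as cells swell, while rising extracellular potassium weakens or reverses KCC2 extrusion. If you use a bicuculline methyl salt, SK channel block may add to the excitation.

I would proceed in this order:

1. Compare the agonist with and without antagonist in 1 µM TTX, using interleaved slices. Apply the antagonist alone first and score any baseline shift separately. If the enhancement disappears, it depends on firing, and you can keep TTX in to study direct loading.
2. If you used bicuculline, substitute 10 µM gabazine or 100 µM picrotoxin. Loss of the enhancement points to an off-target action.
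3. If it persists, record membrane voltage with each drug alone and both together, since losing tonic inhibition can increase depolarization without spikes. Reduce the agonist dose to compare conditions at matched depolarization.
4. Probe the remaining entry with 10 µM bumetanide for NKCC1 and, separately, an anion transport blocker such as DIDS, which is nonselective and needs a fluorescence blank. Track soma area, and shorten the challenge if swelling persists.

If you need the GABA-A contribution itself, subtracting the two conditions will mislead you because the antagonist also changes excitation. Measure it under voltage clamp with gramicidin perforated patch, which preserves intracellular chloride.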